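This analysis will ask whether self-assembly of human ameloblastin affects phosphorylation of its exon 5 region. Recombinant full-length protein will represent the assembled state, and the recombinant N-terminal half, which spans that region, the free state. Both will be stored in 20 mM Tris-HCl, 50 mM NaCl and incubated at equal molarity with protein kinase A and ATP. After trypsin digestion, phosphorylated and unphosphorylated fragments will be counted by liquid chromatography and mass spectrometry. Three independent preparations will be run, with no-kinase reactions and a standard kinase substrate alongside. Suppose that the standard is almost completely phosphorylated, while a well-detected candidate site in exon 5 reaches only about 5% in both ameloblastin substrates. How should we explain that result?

Ameloblastin self-assembles through a short motif near its N terminus, encoded by exon 5 itself. The C-terminal half is not needed for this, and on its own it stays largely monomeric. The N-terminal half carries both the candidate site and the assembly motif, so it should form assemblies in this mild buffer, as the full-length protein does. The planned comparison is therefore most likely between two assembled substrates, with no free state represented.

Equal phosphorylation of about 5% would then not mean that assembly has no effect. The site could be buried in both substrates, which would fit its position in the region that holds the subunits together. Alternatively, it could be a poor protein kinase A site even when fully exposed. The standard shows that the kinase and ATP work, and good peptide detection argues against simply missing the site, but neither separates these explanations. The most we could say is that removing the C-terminal half makes little difference.

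To answer the original question, we need a substrate that keeps the site but cannot assemble. We should make full-length protein with substitutions in the aromatic residues of the assembly motif, leaving the candidate residue and its kinase recognition sequence intact. Deleting exon 5 would not serve, because that removes the site too. A short synthetic peptide spanning the site, without an intact assembly motif, would provide a useful second test. We should check each substrate by size-exclusion chromatography or light scattering at the reaction concentration, then compare phosphorylation over a time course.

If the monomeric substrates are phosphorylated well above 5% while the assembled ones stay low, assembly is probably shielding the site. If they also stay near 5%, the site is intrinsically a weak substrate for this kinase. Until that comparison is made, the effect of assembly remains untested.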